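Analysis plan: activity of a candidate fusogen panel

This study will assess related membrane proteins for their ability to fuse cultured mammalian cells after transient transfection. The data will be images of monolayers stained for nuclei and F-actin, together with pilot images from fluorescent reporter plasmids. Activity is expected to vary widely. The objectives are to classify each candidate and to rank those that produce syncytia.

An absence of syncytia reflects the construct as well as the protein. In particular, a functional but weak fusogen can appear inactive upstream of IRES-GFP, even without a tag and in fluorescent cells. All primary calls and rankings will therefore come from untagged, monocistronic ORFs in a common backbone. Pilot negatives will remain unclassified until repeated in that form, and this repeat will precede any tagging.

Each cell line will receive empty vector and a known fusogen, with transfection monitored in separate GFP wells. Negatives will be excluded wherever the known fusogen fails.

We will record syncytium frequency and diameter, defining diameter as the mean of two measurements. At least 30 syncytia across four wells will be sampled per active construct, and comparisons will use Kruskal-Wallis and Dunn's tests.

Because evidence for cassette interference is sparse, each reporter construct will be checked against its unmodified counterpart at 18 and 48 hours. Reproducible disagreement will be reported as fusogenic with construct-dependent detection. Failure in all formats will be reported as no detectable fusion under the conditions tested.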